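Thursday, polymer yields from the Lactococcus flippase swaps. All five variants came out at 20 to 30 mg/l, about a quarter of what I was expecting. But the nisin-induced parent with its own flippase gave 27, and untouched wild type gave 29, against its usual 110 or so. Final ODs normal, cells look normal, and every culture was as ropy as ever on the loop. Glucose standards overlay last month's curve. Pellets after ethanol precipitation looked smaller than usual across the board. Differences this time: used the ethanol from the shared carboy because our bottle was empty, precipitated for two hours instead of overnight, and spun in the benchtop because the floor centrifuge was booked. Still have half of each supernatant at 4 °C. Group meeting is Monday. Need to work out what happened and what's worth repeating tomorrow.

I almost certainly lost the polymer in the workup, since wild type fell equally, the cultures were ropy and the standards held. The short precipitation is my first suspect, then the weaker spin, then dilute carboy ethanol.

Tomorrow I'll check the carboy (10 ml should weigh about 7.9 to 8.1 g, versus nearly 8.9 g for 70%) and book the floor centrifuge. I'll precipitate part of every saved supernatant with the usual volumes of fresh, cold ethanol overnight at 4 °C, then spin Saturday and assay as usual. Three extra wild-type aliquots, each with one of Thursday's changes, should identify the culprit.

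If wild type returns to about 110, I'll present the repeats on Monday, and I'll only regrow if it stays low. Thursday's numbers can't rank the variants.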